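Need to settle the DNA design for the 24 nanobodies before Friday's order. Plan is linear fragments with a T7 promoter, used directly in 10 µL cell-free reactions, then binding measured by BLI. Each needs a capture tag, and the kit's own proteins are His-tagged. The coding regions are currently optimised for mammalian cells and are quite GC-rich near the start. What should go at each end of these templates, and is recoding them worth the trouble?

Yes, recode them for E. coli, since you're paying for synthesis anyway. Keep the first 10 to 15 codons AT-rich and unstructured, because GC-rich starts can cripple initiation.

At the 5′ end, put 30 to 50 spare bases, the T7 promoter and a gene 10 leader with its ribosome binding site. At the 3′ end, add a short flexible linker, Twin-Strep tag, stop codon and T7 terminator. Capture on Strep-Tactin XT coated sensors, which avoids the His-tagged kit proteins and selects full-length product. If you only have streptavidin sensors, use AviTag with BirA and remove free biotin before loading.

Include shared primer sites for reamplification, and order the kit's disulfide supplement. Use a no-DNA reaction as your BLI reference.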